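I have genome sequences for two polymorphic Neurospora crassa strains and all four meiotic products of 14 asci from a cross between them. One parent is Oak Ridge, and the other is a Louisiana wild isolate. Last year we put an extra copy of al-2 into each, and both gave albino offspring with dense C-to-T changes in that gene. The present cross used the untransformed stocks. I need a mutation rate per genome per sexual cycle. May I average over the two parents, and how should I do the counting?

Yes, average them. Averaging misleads when one parent is deficient in repeat-induced point mutation (RIP), as Mauriceville (FGSC2225) largely is, because its genome stays nearly unmutated even with a proficient mate. Your al-2 work shows that each of your backgrounds mutates a duplication in its own nucleus. Both are proficient, and you need no further pilot cross.

1. Call variants in the four products of each ascus, and remove any already present in either parent.

2. Count each new mutation that segregates 2:2 once per ascus. Use neighboring polymorphisms to identify the parental chromosome on which it arose. List the occasional 3:1 mutation separately.

3. Align the genome to itself, and define duplicates as matches above 65% identity over at least 100 bp. Make their 400 bp flanks a second class and everything else a third.

4. Run simulated mutations through your pipeline. Divide the observed count in each class by the fraction recovered there. This matters most in duplicates, where mutations are plentiful and reads are hard to map.

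5. Sum the corrected counts for each parent, divide each sum by 14, and take the mean. This equals the combined corrected count divided by 28.

6. Describe the spectrum in each parental genome. Expect roughly nine in ten mutations to fall in duplicates, and about nine in ten of those to be C-to-T or G-to-A changes, mostly clustered on one strand.

7. If you want a coding rate, count the coding mutations themselves. Multiplying the total by the coding fraction would overshoot about tenfold, since RIP concentrates in repeats.

Report the mean as the rate for this cross, with the two parental values beside it. They need not match closely, because proficient strains vary widely. For the same reason, you would want several crosses before calling the figure typical of the species.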